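Diaminopropane is meant to tie acetoacetate-bearing polymer chains into a network. I read that a large excess lowers the softening temperature instead, probably because linkers attached at one end curl into rings and use up sites without joining anything.

Lung organoids are similarly awkward. Withdrawing growth signals while inhibiting LATS kinases gives strong markers of gas-exchanging cells, yet can leave clumps that yield few intact cells, for unknown reasons. In both cases, the most forceful recipe delivers less.

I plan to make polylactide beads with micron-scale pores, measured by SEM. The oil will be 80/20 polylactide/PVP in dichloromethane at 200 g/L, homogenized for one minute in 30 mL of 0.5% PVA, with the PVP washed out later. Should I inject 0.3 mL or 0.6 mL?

The smaller volume drives solidification hardest, since the bath can dissolve all its solvent, and a hurried step can cut short the structure it should create. Hardening speed is my excess linker, and pore size my softening temperature, so I suspect 0.3 mL would leave pores too fine. PVP domains may freeze before growing.

With 80/20 PLGA/PVP, pores are submicron at 1% oil to water, micron-scale at 2–2.5%, and small or absent from 3%. That window lies above dichloromethane saturation, roughly 1–1.5%. Polylactide may differ, so I'll start with 0.6 mL and image it beside batches made with 0.45, 0.75 and 0.9 mL.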